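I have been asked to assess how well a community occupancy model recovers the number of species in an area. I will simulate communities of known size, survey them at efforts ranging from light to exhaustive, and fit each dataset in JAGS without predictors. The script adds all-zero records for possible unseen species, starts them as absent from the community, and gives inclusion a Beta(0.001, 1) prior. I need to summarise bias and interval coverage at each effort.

My instinct is to watch the light surveys for convergence failures, but with this setup the worst richness R-hats belong to surveys that miss few species or none. Values above 1.5 are common there, and they can be infinite. Slow switching of the inclusion indicators is the probable cause, and R-hat may overstate matters when richness barely varies. Running 200,000 samples per chain and keeping the last 50,000 does not reliably clear it, so I need to see what the chains are doing.

1. I will record true and observed richness for every dataset, so that I can sort the fits by completeness.

2. I will save richness at each draw, as the observed count plus the sum of the indicators for the added species.

3. Where its R-hat stays above 1.1, I will inspect every chain and separately check the community-level occupancy and detection parameters. These usually converge, which tells me where the fault lies but leaves it in place.

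4. I will add a chain with all the added species initially included and the same burn-in. My existing chains all start them excluded, so they cannot show whether that choice matters.

5. I will tabulate richness by chain. If all settle near the observed count with only brief excursions, and the community parameters have converged, I will report the distribution alongside its R-hat.

6. If chains hold different values for long periods or depend on their starts, I will record the fit as stuck and distrust its interval. My first attempt at a repair will be to sum the indicators out of the likelihood. That has not been shown to work, so the refit must also agree across different starts.

Calmer R-hats will not vindicate the light surveys, since missing more than roughly 15–20% of species gives wide and often inflated estimates. I will calculate bias and coverage from the fits that pass, and print the fraction that stuck beside each effort level.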